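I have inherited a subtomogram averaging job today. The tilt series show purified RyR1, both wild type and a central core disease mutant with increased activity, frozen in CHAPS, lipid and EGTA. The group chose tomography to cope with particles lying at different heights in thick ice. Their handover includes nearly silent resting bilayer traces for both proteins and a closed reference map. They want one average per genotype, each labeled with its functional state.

I cannot label both closed from those traces. Tomography changes the imaging, but the protein still sat in CHAPS, which can tip a sensitized mutant open while wild type stays shut. I will request recordings with 2 mM ATP at 40 nM free calcium. A much stronger mutant response would make an open majority plausible, though not certain.

After checking that buffers and supports matched, I will classify both sets identically and inspect the inner helices and gate, leaving unresolved pores unassigned. Any excess opening over wild type describes this preparation and gives me no physiological open probability.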